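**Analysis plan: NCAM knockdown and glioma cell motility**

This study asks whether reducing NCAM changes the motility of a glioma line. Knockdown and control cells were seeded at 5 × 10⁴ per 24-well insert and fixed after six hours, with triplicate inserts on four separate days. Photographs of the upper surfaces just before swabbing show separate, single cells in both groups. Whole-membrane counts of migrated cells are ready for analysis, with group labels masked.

The standard analysis reads the knockdown-to-control ratio of migrated cells as relative motility. Its weakness is that, in a long and crowded assay, the more adhesive line can aggregate above the membrane and appear slow, sometimes enough to invert the result. That situation calls for about 2 × 10⁴ cells per insert and early fixation, with a dense condition for comparison.

Although NCAM is an adhesion molecule, the photographs show that both groups were still single cells when the assay ended. Neither was being held in aggregates. We will therefore use the standard analysis on the existing counts, without further seeding conditions.

We will average the triplicate inserts for each group on each day and divide the knockdown mean by the control mean. Each day counts as one independent replicate. We will calculate the mean of the four log ratios and its 95% confidence interval, using a t distribution with three degrees of freedom, and back-transform both. An interval wholly below one will indicate reduced motility, and one wholly above will indicate increased motility.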